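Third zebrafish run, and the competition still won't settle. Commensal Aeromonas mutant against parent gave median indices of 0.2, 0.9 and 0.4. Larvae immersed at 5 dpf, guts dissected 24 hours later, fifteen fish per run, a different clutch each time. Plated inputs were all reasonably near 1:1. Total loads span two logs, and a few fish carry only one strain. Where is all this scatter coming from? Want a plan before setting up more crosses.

My best bet is a colonization bottleneck. If few cells found each gut population, ratios swing by chance and some fish end up with one strain. All three medians are below 1, so a modest defect is plausible. Clutch differences come next, then gut expulsion and uneven recovery, which would also spread the loads.

1. First I'll plot the existing log indices against total load, by run. Scatter concentrated at low loads suggests bottlenecks or thin plate counts, while whole runs shifting suggests clutch or culture differences. Single-strain fish stay in, scored at the detection limit.
2. Next I'll compete two differently marked parents alongside the real mix. Similar scatter there means the assay is responsible, and single-strain fish in both directions point to a bottleneck.
3. I'll run three clutches on one day from one inoculum, at about 10^6 CFU per mL, with two flasks of ten fish per clutch and mix. That separates clutch from flask effects.
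4. I'll standardize culture phase, rinsing and homogenization, note torn guts, and plate enough to count about 100 colonies per fish. If the gene affects cell shape or the envelope and clutch doesn't explain the shifts, I'll compare exponential and overnight inocula, since stationary phase might mask the defect.

The parent control will tell me how many fish I need, and I'll analyze by flask and clutch. If chance still swamps the effect, I'll fall back on monoassociations, accepting that they test colonization rather than competition.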